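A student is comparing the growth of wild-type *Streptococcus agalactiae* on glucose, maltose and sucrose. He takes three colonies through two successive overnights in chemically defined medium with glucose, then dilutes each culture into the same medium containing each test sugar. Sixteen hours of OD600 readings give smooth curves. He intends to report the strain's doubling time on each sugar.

The two overnights in defined medium are the detail to notice.

**Why do they matter?** One to three such cultures can enrich mutants of FabT, the fatty acid synthesis repressor, so his doubling times may not describe the wild type.

**How should he prepare the cells?** He should preculture in Todd Hewitt, wash twice in sugar-free defined medium, and inoculate the test sugars directly.

**How can he check what grew?** He should sequence *fabT* from whole inoculum and endpoint populations and look for mixed peaks, remembering that variants below about 15–20% can escape detection.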